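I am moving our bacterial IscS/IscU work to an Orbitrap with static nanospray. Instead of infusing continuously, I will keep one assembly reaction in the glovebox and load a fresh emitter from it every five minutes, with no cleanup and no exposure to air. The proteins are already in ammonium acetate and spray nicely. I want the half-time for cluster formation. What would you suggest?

Switch the reaction to anaerobic 200 mM ammonium formate, pH 8.0, before collecting any time points. Although you sample separate aliquots, your enzyme still works in the liquid you spray, and acetate would lengthen the half-time by inhibiting assembly. Formate carries a smaller penalty, which you should measure beforehand. Run otherwise identical mixtures in formate and Tris/NaCl in sealed cuvettes, and take the ratio of their early slopes at 456 nm. Then overlay your nanospray points on the formate trace to check the timing, and quote the half-time as applying to that buffer.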